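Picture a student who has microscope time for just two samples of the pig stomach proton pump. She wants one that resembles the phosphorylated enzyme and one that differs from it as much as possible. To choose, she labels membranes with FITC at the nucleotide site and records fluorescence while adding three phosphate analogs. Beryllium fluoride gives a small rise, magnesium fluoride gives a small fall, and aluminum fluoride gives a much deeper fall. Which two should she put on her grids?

Take the aluminum trace out of the decision. At 1 mM AlCl₃ with 4 mM NaF, this mixture can strongly quench the label, apparently nonspecifically. Real conformational signals are under a tenth of the baseline, so her deepest fall need not be her most different structure.

You may object that she ran controls. But unlabeled membranes have no dye, and a fluoride-free sample has no complex. The trouble needs both. Showing that aluminum fluoride inhibits her pump won't help either, because an inhibitor can also quench.

Here is how she should choose. She stirs about 7 µg/mL labeled membranes in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C, exciting at 495 nm and reading at 515 nm. She first makes the real phosphoenzyme, E2P, with 5 mM MgCl₂ and 5 mM phosphate. That should raise the signal by roughly 8%, and it is her yardstick.

A fresh cuvette gets 1 mM BeSO₄ and 4 mM NaF. Another gets 5 mM MgCl₂ and 10 mM NaF. This last reaction is slow, so she waits at least seven half-times, or about nine minutes. She corrects for dilution and drift, then calculates 100 × (plateau − baseline)/baseline.

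Next, she checks that each half-time is within about twofold of that for inhibition or phosphorylation. Her activity substrate is p-nitrophenyl phosphate, since FITC blocks ATP binding. She also tries each complete mixture on free dye and denatured labeled membranes, watching pH because acid dims fluorescein. Any response there means interference.

If beryllium fluoride matches the yardstick and magnesium fluoride goes the opposite way, those are her two samples. Whether the luminal gate is open is something only further work can tell her. And if she remains curious about the aluminum state, she can pursue it with radiolabeled antagonist binding or a later structure.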